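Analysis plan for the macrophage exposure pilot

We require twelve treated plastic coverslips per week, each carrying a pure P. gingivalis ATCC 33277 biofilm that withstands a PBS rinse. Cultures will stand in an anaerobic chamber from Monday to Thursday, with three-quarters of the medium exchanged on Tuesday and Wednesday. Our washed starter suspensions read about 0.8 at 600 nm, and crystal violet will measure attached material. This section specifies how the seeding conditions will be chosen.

The usual first choice would be A600 0.1 to 0.3, to offset slow growth and feeding losses. However, such heavy inocula can weaken or abolish these biofilms, whereas 0.01 establishes despite the exchanges. We will start at 0.01, diluting 0.5 mL of stock to 40 mL.

As this trend remains unquantified, we will verify our choice against 0.003, 0.03, 0.1 and 0.3 using three independent starters, ranking densities by post-rinse stain minus a medium-only control. If a batch grows but attaches poorly, we will reduce the inoculum before considering an increase.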